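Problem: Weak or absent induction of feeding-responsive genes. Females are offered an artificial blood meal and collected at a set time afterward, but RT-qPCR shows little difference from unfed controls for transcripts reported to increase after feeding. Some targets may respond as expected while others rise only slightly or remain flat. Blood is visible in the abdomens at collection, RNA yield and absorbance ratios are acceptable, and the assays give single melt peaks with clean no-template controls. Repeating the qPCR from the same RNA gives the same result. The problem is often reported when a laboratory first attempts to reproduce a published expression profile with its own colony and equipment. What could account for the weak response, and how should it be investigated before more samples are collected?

The likeliest cause is a collection time that misses some targets' peaks, especially if others respond normally. In Aedes aegypti, for example, early trypsin mRNA falls after feeding, while late trypsin and vitellogenin peak around 24 hours. Rearing a few degrees cooler delays the response.

Check these next, in order:

1. The meal may be inadequate. Visible blood does not prove full engorgement, and diluted blood or low-protein substitutes give weaker responses. Heat-inactivated serum or plasma may also blunt some early responses, because heating alters components that stay active in the gut, so check how yours was prepared. Use whole blood and select replete females immediately.
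2. The reference gene may rise too, masking induction, as actin and ribosomal transcripts can. Compare raw Cq values at equal RNA input and validate two references.
3. The tissue may differ from the published one. Whole bodies dilute local responses, so dissect the relevant organ.
4. The females may be too young or undernourished. Use well-reared, mated females aged 4 to 7 days, with matched controls never offered blood.

Start with the existing RNA, checking integrity, references, primer efficiency, no-RT controls and a strong marker such as vitellogenin. Then run one pilot at 0, 3, 6, 12, 24 and 48 hours under the published conditions, keeping some females to check egg development. If your serum was heated, include heated and unheated portions of one batch with the same red cells, since the effect is uncertain for any given species and gene.

Shifted peaks indicate timing, while weak markers and poor egg development implicate the meal or the females. Recovery with unheated serum alone implicates heating. If these checks are normal and targets stay flat, check paralog specificity and test the published strain.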